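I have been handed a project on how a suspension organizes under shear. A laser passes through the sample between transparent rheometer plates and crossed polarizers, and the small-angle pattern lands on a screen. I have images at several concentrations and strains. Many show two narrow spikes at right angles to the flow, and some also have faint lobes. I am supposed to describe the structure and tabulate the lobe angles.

My first thought is that the spikes mean domains stretched along flow. But the beam also crosses glass and optics, which can make identical spikes despite the crossed polarizers. I could overstate alignment and overlook real lobes.

So I need images with no sample, using the original beam position, polarizers, exposure, and gain. Above all, I need them at several rotations of the lower plate, and ideally the upper one. Each turn puts different glass in the beam, so one dark frame settles little. Nor would it help to find spikes only at high strain, since plate excursion and sample birefringence change with strain too.

If the blanks have spikes, I will clean the optics or find a clear plate position and measure again. Whatever persists gets a mask, sized from the blanks and identical across the images I compare. Those pixels count as missing. Subtracting a single blank would leave errors whenever the plate angle differed.

Next I will convert distance r from the beam center into θ = arctan(r/L), where L is the sample-to-screen distance, and then q = (4π/λ)sin(θ/2), where λ is the laser wavelength. I will plot intensity against azimuth in one fixed q band that clears the beam stop and resolves the lobes.

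Angles enter my table only if all peaks are reproducibly identifiable, opposite ones sit about 180° apart, and modest changes in mask width leave them in place. Obscured peaks go down as unresolved. My caption will identify the artifacts, blanks, and masked sectors. If I cannot get blanks, it will say the spikes' origin is undetermined.

The evidence for this artifact is qualitative and limited, so I should not presume our instrument has it. Spikes that are absent from every blank, survive cleaning and reloading, and follow deformation reproducibly stay unmasked as micron-scale structure. Claiming particle alignment would still take birefringence or X-ray scattering.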